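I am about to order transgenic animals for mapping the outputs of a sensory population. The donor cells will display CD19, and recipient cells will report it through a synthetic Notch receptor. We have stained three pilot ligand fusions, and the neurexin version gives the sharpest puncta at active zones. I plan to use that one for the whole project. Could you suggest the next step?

Choose the ligand by which cells it labels. Despite sharp puncta, neurexin fusions can label non-partners, probably because residual ligand signals at nonsynaptic contacts. Before ordering, compare yours with neuronal synaptobrevin and syndecan fusions, the better starting choices in flies. Use a circuit with recognizable non-partners that express the receptor, such as uniglomerular projection neurons outside the donor glomerulus. Count those labeled, and reject any ligand that exceeds driverless background. Keep one that passes and still labels true partners. Labs report mixed outcomes, so verify this in your own animals.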